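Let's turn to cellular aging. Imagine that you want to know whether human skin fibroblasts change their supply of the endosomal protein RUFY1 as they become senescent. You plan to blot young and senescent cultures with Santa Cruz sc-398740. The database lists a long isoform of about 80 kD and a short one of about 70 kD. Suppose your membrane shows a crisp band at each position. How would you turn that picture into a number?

A specialist's eye goes straight to the catalog number. In HeLa lysates, sc-398740 recognizes the long isoform at 80 kD, but the band it gives at 70 kD is non-specific. Knock RUFY1 down and that band stays. The antibody's behavior in fibroblasts is untested, so we leave the lower band out here as well unless a knockdown removes it.

Notice why this is so easy to miss. The short isoform really exists, and with another antibody a 70 kD band can be genuine. But antibodies can also bind unrelated proteins of similar size. Add a steady background to both your young and your senescent values, and their ratio slides toward one.

So here is what you do. Lyse the cells in RIPA with protease inhibitors for 30 minutes on ice. Spin at 16,000 × g for 10 minutes and measure protein in the supernatant. Separate equal amounts by SDS-PAGE, transfer to PVDF, and block overnight in 10% skim milk. Give the membrane 2 hours in primary antibody and 1 hour in HRP secondary, both at room temperature in PBS with 0.05% Tween 20, washing after each. Develop by ECL, and measure the upper band along with α-tubulin.

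What if a later project needs that lower band? Then you run control and knockdown fibroblasts side by side, using an siRNA that hits both isoforms and trying 60 hours first. If only the upper band falls, as happens in HeLa, the lower stays excluded. If both vanish, you count both. If neither falls, you troubleshoot the knockdown and the antibody.

For today's question, divide the 80 kD signal by α-tubulin, express senescent relative to young, and, since you have not measured the short form, write "long-isoform RUFY1" on your axis.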